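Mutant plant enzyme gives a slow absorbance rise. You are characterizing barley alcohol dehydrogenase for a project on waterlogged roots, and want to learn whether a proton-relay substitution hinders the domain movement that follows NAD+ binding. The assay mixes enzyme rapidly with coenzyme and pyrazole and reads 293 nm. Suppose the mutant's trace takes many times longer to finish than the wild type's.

Most people first add more pyrazole, then accept the plateau as closure. That accelerates binding but leaves any later first-order step as slow as before. In horse liver H51Q with NAD+, a pyrazole-specific step is slow enough to imitate a large closure defect. For barley the question is unsettled, so leave the rate unassigned and change the trap.

Measure both proteins at matched pH, varying NAD+ against 2–20 mM pyrazole and, separately, 4–30 mM trifluoroethanol. Follow the latter by protein fluorescence, exciting at 290–295 nm and detecting at 320–340 nm. Obtain limiting rates from a sequential fit for pyrazole and a ping-pong fit for trifluoroethanol. Globally fit both step orders, rejecting models whose pre-trapping constants differ greatly between ligands. A defect seen with both calls for caprate (0.06–0.28 mM, by fluorescence), which need not deprotonate.

The sign of a trap-specific delay is that the gap between mutant and wild type largely disappears with trifluoroethanol. On seeing that, drop the closure assignment for the pyrazole rate and report a model-dependent closing rate from the global fluorescence fit.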